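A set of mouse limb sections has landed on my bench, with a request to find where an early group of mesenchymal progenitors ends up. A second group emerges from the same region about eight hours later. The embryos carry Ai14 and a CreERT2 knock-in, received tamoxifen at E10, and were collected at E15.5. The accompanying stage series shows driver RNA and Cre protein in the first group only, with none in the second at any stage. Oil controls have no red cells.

The main job is to score the red cells against tissue markers in matched sections, and I can start on that directly. I will outline cartilage, tendon and other connective tissue, divide labelled area by total area for each, and summarise by embryo across several litters.

The eight-hour gap would matter if both groups expressed the driver. Tamoxifen acts for a day or more, and a later group making more Cre can end up better labelled than the intended one. I would then need progressively delayed doses to see which tissue lost label first. Here the stage series shows that the second group never makes Cre, so lingering drug has nothing to activate in it. The existing dose serves the purpose, and I can read the red cells as descendants of the first group.

I will keep imaging settings constant and set the threshold from the oil controls. In the write-up, coverage will be a minimum estimate of contribution, since some of the first group will have escaped recombination.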